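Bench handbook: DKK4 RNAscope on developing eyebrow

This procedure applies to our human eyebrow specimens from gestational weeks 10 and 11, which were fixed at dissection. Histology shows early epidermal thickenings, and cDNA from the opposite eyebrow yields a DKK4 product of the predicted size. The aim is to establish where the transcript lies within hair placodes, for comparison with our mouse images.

These specimens are human and uncultured, so expect no DKK4 staining. PCR detects traces that sections cannot show.

1. Co-stain EDAR, because it independently confirms placodes and intact RNA.
2. Culture fresh human skin for about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2, because induced DKK4 validates the probe. Vehicle controls should stain weakly.
3. Record blank placodes as below detection only if stimulated explants stain. Otherwise, troubleshoot, since the probe or stimulation may have failed.
4. Examine every specimen, because the evidence is limited and transient expression remains possible.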